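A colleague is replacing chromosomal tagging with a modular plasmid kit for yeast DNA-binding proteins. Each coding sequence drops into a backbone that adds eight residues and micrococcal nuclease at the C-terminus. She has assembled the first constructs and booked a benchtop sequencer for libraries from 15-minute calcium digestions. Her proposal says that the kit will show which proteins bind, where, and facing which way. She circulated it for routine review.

The usual approach is to give every insert the same minimal junction for precision, but this assumes that every terminus lies near DNA. A distant end may leave the enzyme out of range, making a true binder look inactive. A long disordered tail probably keeps cuts spread out however small the junction is.

She should rebuild the backbone with a connector of about 33 mainly hydrophilic residues, comprising the existing eight, 3×FLAG and a few joining residues. An N-terminal backbone would then let her select the end nearest DNA for each insert, which is the better way to pursue one-sided cleavage. Symmetry alone would not establish unoriented binding.

The finished plasmids remain useful as side-by-side comparisons, particularly since these recommendations rest on few proteins and the reach explanation is unproven. No expressed but inactive short fusion should be scored as a nonbinder without trying the longer connector.

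She should also determine sites and direction from a digestion of about 30 seconds, assessing direction at strand-aligned motifs with p < 0.001. Later peaks with weak motifs require separate evidence of binding.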